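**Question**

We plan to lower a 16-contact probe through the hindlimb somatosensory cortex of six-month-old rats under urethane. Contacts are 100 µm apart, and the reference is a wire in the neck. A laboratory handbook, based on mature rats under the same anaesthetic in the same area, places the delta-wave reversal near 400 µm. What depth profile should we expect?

**Model answer**

A nearby reference could distort the profile, but a neck wire is suitably distant.

The prediction also relies on someone else's landmarks, and these mislead when the new animals differ in whatever produces them. Here that is the balance of synaptic currents. At days 14–16, middle-layer currents are still weak despite adult-like layer thickness, so waves reverse gradually at 750–900 µm and are most negative in layer VI. The handbook would put a pup's reversal much too high.

These rats, however, are six months old. Their middle-layer currents have matured, and they match the handbook's animals in area and anaesthetic. Use its values as they stand. Expect positive waves near the surface, an abrupt reversal about 400 µm below the pia in layers II–III, and the largest negativity in layer V.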